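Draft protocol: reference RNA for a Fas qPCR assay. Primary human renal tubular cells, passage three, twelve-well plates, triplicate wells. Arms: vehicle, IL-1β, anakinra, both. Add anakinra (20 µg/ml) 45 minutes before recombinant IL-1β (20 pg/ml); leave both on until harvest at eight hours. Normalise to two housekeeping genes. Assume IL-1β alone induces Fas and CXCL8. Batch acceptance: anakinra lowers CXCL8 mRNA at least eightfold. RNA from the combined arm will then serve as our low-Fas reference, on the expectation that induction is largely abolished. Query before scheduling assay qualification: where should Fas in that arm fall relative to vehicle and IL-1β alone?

Anakinra competes with IL-1β for the type 1 receptor, and because the proteins have similar masses, these doses give roughly a millionfold molar excess. Cells can respond when only a few receptors are occupied, but that margin, established 45 minutes beforehand and maintained until harvest, should leave negligible signalling.

The cells could alter this balance during the incubation. Tubular cells take up and degrade proteins, yet a monolayer is very unlikely to clear enough of 20 µg/ml in eight hours: even a 99% loss would leave a ten-thousandfold excess. Stressed or crowded primary cells may release their own IL-1α, but it uses the same blocked receptor. Secondary cytokines that might raise Fas should not accumulate in response to IL-1β when the initiating signal is prevented. There is also no previously induced transcript from the added cytokine that must decay, since the antagonist goes on first.

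A contaminant in the recombinant protein could bypass the block, although very little would accompany a dose of 20 pg/ml. An eightfold fall in CXCL8 would not alone prove complete inhibition, but it would confirm active antagonist in a design that already strongly favours it. Basal Fas expression should persist, so the reference will be low but detectable. If endogenous IL-1 supports part of that baseline, the existing anakinra-only arm will reveal it.

With good confidence, Fas in the combined arm should lie close to vehicle and to anakinra alone, possibly slightly below vehicle, and clearly below IL-1β alone. The separation should be about as large as the original Fas induction, which need not match that of CXCL8. Assay qualification can be scheduled with the protocol as drafted.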